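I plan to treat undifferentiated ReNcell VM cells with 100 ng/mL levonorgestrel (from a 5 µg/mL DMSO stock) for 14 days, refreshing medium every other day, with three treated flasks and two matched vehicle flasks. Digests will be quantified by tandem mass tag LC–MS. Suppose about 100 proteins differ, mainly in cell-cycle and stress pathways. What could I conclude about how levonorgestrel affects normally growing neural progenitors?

Getting 100 ng/mL from a 5 µg/mL stock takes a 1:50 dilution, so if the stock is in neat DMSO, your cells will sit in 2% DMSO for two weeks. Vehicle controls rely on the solvent being nearly inert, which is usually reasonable at 0.1% or below. You would be at twenty times that, adding roughly 280 mM solvent.

Even robust serum-grown lines often respond to 1 to 2% DMSO. ReNcell VM cells, although immortalised, are serum-free progenitors that remain ready to leave the cell cycle and differentiate. Fourteen days at this level will probably slow growth, cause stress and shift their state, with proteome effects that could easily rival those of about 0.3 µM levonorgestrel.

Matched vehicle flasks subtract the shared solvent effect, so the differences would not simply be DMSO's signature. However, they cannot remove an interaction in which the drug modifies solvent injury or acts differently on slowed cells. Cell-cycle and stress pathways are exactly where that would appear, and neither group represents normal growth.

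You could conclude that about 100 proteins are candidate levonorgestrel responses in progenitors chronically exposed to 2% DMSO, but not that normally growing progenitors respond this way. Before starting, make a 1 mg/mL stock and dilute it 1:10,000, giving 0.01% DMSO. Match that in the vehicle flasks, add a medium-only group, and confirm comparable growth, viability and nestin or SOX2 expression in the two controls.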